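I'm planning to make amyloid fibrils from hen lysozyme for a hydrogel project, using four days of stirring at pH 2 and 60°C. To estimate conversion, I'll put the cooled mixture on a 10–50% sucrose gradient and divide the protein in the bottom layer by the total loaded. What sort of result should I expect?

Best answer: Your calculation equates reaching a place with being a particular structure. Separations can deliver different forms to one spot, which makes the intended product seem more plentiful. Cell biologists meet this with gasdermin D, whose pore-forming fragment can run so near another fragment on a blot that both get scored as active.

Your equivalent of that second fragment would be nonfibrillar aggregates. If they reach the bottom, conversion will read high, and your gels will contain less fibril than you think.

For lysozyme, that's only a suspicion. In γ-synuclein, however, dense oligomers can land in 50% sucrose with fibrils while failing to pellet from plain buffer at 100,000g for 30 minutes. Try that spin first, checking that it clears preformed lysozyme fibrils and that your pellet looks fibrillar by electron microscopy. Calculate conversion from the protein removed. Then put the supernatant on your gradient, at 113,000g for four hours beside fresh monomer, and count nonfibrillar material below the monomer zone as oligomer.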